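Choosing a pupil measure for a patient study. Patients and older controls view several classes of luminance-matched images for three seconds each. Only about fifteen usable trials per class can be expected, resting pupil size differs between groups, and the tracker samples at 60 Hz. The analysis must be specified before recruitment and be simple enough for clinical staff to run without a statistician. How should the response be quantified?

Use the mean change in pupil diameter from baseline, in millimetres, over the whole presentation. For each trial, subtract the mean of the 500 ms before onset from the mean between 0 and 3 seconds, then average by class for each person. This is easy to automate, less sensitive to noise than a peak, and works well at 60 Hz. Keep the first second, because luminance-matched classes can diverge from roughly 350 to 500 ms, and a late window can miss a brief constriction.

Specify the cleaning too. Remove 100 ms either side of blinks, interpolate gaps up to 500 ms, and reject trials with no usable baseline or over 30% missing data. Require ten valid trials per class, randomise the order, and leave at least three seconds of matched grey between images.

Choose one primary contrast between classes and compare it between groups, with resting diameter as a covariate, in a locked spreadsheet or script. Keep percentage change as a sensitivity check, since it inflates the same absolute response in smaller pupils. Record medication and eye surgery, which can both alter reactivity.

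If your hypothesis concerns visual processing, add an early window, around 0.5 to 1.2 seconds, to capture any constriction that the overall mean hides. If it concerns only sustained arousal, 1 to 3 seconds is a suitable primary window. Timing varies with the display and the population, so pilot on five or so older volunteers and inspect their traces before fixing the windows.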